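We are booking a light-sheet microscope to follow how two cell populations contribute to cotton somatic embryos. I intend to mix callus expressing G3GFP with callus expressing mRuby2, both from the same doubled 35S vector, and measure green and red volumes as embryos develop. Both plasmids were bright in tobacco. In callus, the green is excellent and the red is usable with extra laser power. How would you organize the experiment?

Change the labels before you book. In cotton embryos, G3GFP becomes pale and mRuby2 is barely detectable, so your software could report a population as lost while its cells are still present. Tobacco and callus cannot establish visibility after differentiation.

Use Clover or sfGFP for green and tdTomato for red. Retain doubled 35S, which can keep these proteins bright in somatic embryos at four months.

Next, take unmixed cultures through embryogenesis, including several independent lines per label and an empty-vector control. Run any variant you still hope to use beside the recommended protein of its color. Acquire callus and stage-matched embryo stacks at comparable depths, locking the settings for each channel. Remove the control background, then express candidate intensity as a fraction of reference intensity. If that fraction shrinks in embryos across lines, the protein is the likely cause. If both signals weaken, look into the promoter or tissue. Use PCR and a western blot before calling a faint line silenced.

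Mix only lines whose embryos segment reliably. These rankings are qualitative and from a single cultivar, so take thresholds from your own pilot.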